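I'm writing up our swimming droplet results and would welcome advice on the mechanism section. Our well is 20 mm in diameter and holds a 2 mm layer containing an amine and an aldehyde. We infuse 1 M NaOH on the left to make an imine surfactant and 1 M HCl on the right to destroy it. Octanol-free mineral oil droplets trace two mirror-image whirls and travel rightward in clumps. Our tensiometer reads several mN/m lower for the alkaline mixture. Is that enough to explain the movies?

A quick write-up would credit the imine with whirls that your acid and base may create without it. The tensiometer cannot close that gap, because separately prepared solutions only set an upper limit on the tension difference across the well.

Your feeds differ by roughly 20 kg/m³. Putting that into Δρgh³/(48μL), with your depth h, diameter L and water's viscosity μ, gives 1 to 2 mm/s before mixing. That is ample to carry droplets.

Film an amine-free well and an aldehyde-free well under identical infusion and filling conditions. For these and the complete mixture, make two-minute velocimetry maps and a separate tally of clumps. Whirls in both incomplete mixtures show that the imine is unnecessary for circulation, although faster flow in the complete mixture would suggest that it helps. Clumps found only in the complete mixture support a role in clustering.

Then swap the inlets to confirm that the pattern follows the solutions. Describe buoyancy as possible until you have equalised the feed and bath densities with a nearly surface-inactive solute and seen the whirls slow.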